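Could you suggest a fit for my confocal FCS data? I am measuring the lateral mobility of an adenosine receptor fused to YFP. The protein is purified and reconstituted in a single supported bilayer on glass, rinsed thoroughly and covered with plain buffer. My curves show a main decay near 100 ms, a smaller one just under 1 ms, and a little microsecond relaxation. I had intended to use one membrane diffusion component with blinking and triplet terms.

Confocal detection reaches far beyond a membrane's thickness, so in cells, receptor moving on internal membranes can produce a millisecond decay resembling blinking. Your rinsed bilayer has only glass below and buffer above, so that pool is absent.

Go ahead as intended. Fit (1/N)/(1 + τ/τD), multiplied by two factors of the form 1 − T + T·exp(−τ/τT), plus an offset. Start one at a few microseconds for the triplet and the other near 1 ms for YFP blinking. Inspect the weighted residuals, then calculate D = w₀²/(4τD) from your calibrated lateral radius.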